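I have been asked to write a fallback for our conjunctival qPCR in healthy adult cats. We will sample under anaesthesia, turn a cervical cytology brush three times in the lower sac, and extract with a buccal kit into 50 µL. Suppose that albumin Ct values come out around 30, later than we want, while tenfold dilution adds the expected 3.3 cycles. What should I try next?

My first impulse is to press harder or find stiffer bristles. Both ideas assume that a low yield means too little was dislodged. But recovery is a chain running from contact through detachment and retention to release, and strengthening one link does little if the loss is at another.

The dilution result would argue against inhibition, and the cats will be lying still. That points me towards how much the brush delivers. It probably meets the lining of such a small sac poorly, and it may lose cells or fail to shed them in the buffer. More force could irritate the eyes and leave those problems untouched. I might then decide, wrongly, that healthy conjunctiva has no more to give.

I'll go softer instead. A small flocked swab recovers about five times as much host DNA from this tissue as a cervical brush, so I would hope to move from about 30 to between 27 and 28. I'll try the swab in one randomly chosen eye and the brush in the other, with identical extraction and duplicate albumin reactions. For each cat I'll take brush Ct minus swab Ct. The yield ratio is (1 + E) raised to the mean difference, with efficiency E equal to 1 for perfect doubling.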